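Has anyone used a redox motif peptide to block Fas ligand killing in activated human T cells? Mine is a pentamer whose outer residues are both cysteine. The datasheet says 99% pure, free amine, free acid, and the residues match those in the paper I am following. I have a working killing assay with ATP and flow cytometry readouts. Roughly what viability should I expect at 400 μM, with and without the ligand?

Expect viability well below untreated cells with the peptide alone, and little or no improvement with the ligand present. The deciding words on your datasheet are "free amine, free acid". Short peptides of this kind can protect when acetylated and amidated, yet cause severe damage without those caps, however pure they are. Matching residues is not enough, since papers frequently leave the caps out of the name.

I cannot give you a percentage. The toxicity has been described without supporting numbers, and neither the mechanism nor the responsible end is known. Here is how to check it and get a usable experiment.

Start by looking in the paper's methods for Ac- and -NH2. Your material corresponds to H- and -OH. Buy the doubly capped version and an equally capped analog with serines replacing the cysteines. This purchase matters more than any later adjustment.

Reduce the new peptide before use, allowing half an hour at 37°C with no less than one dithiothreitol per disulfide. Ellman's reagent will show whether that was enough, once you account for dithiothreitol's own thiols. All controls need the same residual reductant.

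Next, test each form without ligand across roughly 10 to 600 μM, keeping the medium, cell density and timing of your killing assay. Percent viability is 100 × (treated − blank)/(untreated − blank). Only doses that leave around 90% or better belong in a protection test. Where cells die, see whether catalase prevents it, which would point to peroxide from thiol oxidation.

Then add the capped peptide and Fas ligand at the same moment. Run the serine analog to learn whether thiols are needed, without treating its harmlessness as a safety test for the active peptide.

Keep both of your readouts. Fewer dye-positive cells on the cytometer may only mean slower death unless ATP is maintained too.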